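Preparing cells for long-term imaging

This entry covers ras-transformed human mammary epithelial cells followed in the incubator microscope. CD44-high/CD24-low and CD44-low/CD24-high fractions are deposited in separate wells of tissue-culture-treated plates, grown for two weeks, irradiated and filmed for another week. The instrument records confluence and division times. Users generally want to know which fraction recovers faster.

1. Start above 99.5% purity, because contaminating cells will also be filmed.
2. Feed both fractions DMEM:F12 (1:1) supplemented with 10% foetal calf serum, 10 µg/mL insulin, 10 ng/mL EGF and 0.5 µg/mL hydrocortisone. This choice matters most, as it can maintain both attached phenotypes for about a month.
3. Do not substitute mammosphere medium to protect stemness. On these plates it lets stem-like cells produce epithelial CD24-high cells within two weeks, and non-stem cells die even without radiation.
4. Base seeding and passaging on measured growth, since the fractions may fill wells at different rates.
5. Stain spare wells for CD44/CD24 weekly and at irradiation, alongside parental cells, because confluence cannot reveal identity. If stem-like wells develop epithelial islands, check the medium before re-sorting.
6. Test spare cells for repeated sphere formation in ultralow-attachment plates, since markers alone do not establish function.
7. Pilot any new line or medium for 14 days, scoring both fractions' viability, markers and shape, because results elsewhere have been inconsistent.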